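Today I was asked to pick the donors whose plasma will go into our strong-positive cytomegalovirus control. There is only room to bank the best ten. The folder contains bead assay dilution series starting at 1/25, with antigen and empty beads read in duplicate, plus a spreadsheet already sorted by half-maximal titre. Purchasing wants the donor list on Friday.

Taking the first ten rows could bank weak plasma. Each half-maximal titre is relative to that donor's own maximum, and those maxima may differ a hundredfold or more. I need to see the raw curves on common axes.

If they flatten at very different levels, I'll rank by log(antigen-bead signal / empty-bead signal) at 1/100, provided duplicates agree and strong donors aren't hitting one ceiling. A reading near its own plateau can still separate donors. I can't assume this transfers to our beads, so I'll confirm high and low candidates with a quantitative commercial test.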